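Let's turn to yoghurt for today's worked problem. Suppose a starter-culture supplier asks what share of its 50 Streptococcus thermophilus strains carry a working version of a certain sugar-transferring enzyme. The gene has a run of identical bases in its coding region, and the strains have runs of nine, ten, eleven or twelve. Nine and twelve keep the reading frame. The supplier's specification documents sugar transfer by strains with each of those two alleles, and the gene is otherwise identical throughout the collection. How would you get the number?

Most of you would count the strains with an intact frame and divide by fifty, and here you would be right. Nine and twelve are ON, while ten and eleven are frameshifted and OFF.

It is worth knowing when that habit lets you down. In Neisseria meningitidis, an enzyme called PptA attaches phosphorylcholine to the protein pilin when its coding repeat is eight bases long. At eleven bases the gene is still in frame, but the enzyme adds none that can be detected. Count both lengths as active in that organism and your answer comes out too high. The danger lies in crediting an in-frame length with activity that has never been demonstrated for it.

Now look again at the supplier's specification. There are two in-frame alleles in this collection, and it documents activity for both. Every strain you are about to call ON therefore carries a form known to work. So add the nine-base strains to the twelve-base strains, divide by fifty, and send the supplier that fraction.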